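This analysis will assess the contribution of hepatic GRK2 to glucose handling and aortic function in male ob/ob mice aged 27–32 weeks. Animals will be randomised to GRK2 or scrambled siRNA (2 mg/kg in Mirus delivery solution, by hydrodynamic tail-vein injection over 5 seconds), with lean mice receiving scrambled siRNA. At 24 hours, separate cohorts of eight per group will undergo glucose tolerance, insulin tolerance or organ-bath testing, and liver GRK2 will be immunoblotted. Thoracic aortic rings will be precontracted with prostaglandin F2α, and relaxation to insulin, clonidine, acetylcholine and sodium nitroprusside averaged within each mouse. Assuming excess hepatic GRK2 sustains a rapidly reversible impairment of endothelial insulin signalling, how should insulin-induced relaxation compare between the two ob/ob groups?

Let's follow the siRNA. Within seconds, the bolus overloads the right heart, backs into the hepatic veins and briefly opens hepatocyte membranes. An aortic endothelial cell sees only diluted RNA passing by, with no comparable forced entry, before nucleases and kidneys clear it. Local silencing would require substantial uptake, so it is unlikely to rival the liver effect, and blotting spare aorta would support that attribution.

Now we take the hepatocyte's view. It reseals within minutes, loses GRK2 message over hours and, because GRK2 turns over fairly quickly, should hold less protein by 24 hours, which our blot checks. It is still recovering from injury, but so are the scrambled controls.

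Finally, our endothelial cell spends roughly an hour or two in dissection and buffer. Could it forget the liver's influence? Both groups would have to reset almost completely, yet diabetic vessels ordinarily retain their dysfunction in organ baths.

On the stated assumption, we expect greater insulin-induced relaxation after GRK2 siRNA than after scrambled siRNA, moving towards the lean response without necessarily reaching it. Nitroprusside responses should remain similar, placing the improvement in the endothelium.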